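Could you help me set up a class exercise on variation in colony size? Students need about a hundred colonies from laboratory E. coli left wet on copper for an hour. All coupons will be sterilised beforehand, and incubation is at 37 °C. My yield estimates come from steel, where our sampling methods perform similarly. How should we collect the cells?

Stray organisms on the metal are the usual worry, but sterilising deals with those. I would question the assumption that a proportion found in one system holds in another, since it drags predictions towards the original. Expectations from human serum similarly exaggerate one transporter's share of cholesterol export into mouse serum, possibly because its preferred acceptor is scarcer there.

Your borrowed proportion is swab yield relative to contact yield. It would make swabbing seem adequate, and could leave students with empty plates.

Press hydrated Petrifilm directly onto the copper. Expect roughly 100–1,000 times the swab count, despite the agreement on steel. Injured cells probably recover on gel but cannot withstand swabbing and vortexing. Pilot tenfold dilutions of the inoculum to find one giving about a hundred colonies, and have everyone use that method, so that their results can be combined.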